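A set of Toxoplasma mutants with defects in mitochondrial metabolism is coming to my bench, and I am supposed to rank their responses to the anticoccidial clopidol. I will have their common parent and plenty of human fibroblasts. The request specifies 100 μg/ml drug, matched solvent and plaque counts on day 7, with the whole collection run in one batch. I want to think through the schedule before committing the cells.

I cannot rank strains if they all give zero, and blank wells on day 7 would not show that they were dead. An RH-derived TgMSH1 mutant and its parent both look blank in atovaquone at that stage, then differ severalfold by day 12. The later count separates that pair in 100 μg/ml clopidol too. My metabolic mutants may behave differently, which makes a small pilot worthwhile.

I will infect with a few mutants and the parent, allow 4–5 hours for invasion, then add clopidol and leave it on. Solvent wells will go on separate plates, to be fixed while countable. On days 5–7, I will check spare treated wells at high magnification for healthy vacuoles. At about day 12, I will fix an extra treated set together in methanol and stain with crystal violet.

Survival is 100 × drug plaques / solvent plaques, reported with both fixation days. Only values above the parent's will count as tolerance. I will hold the full batch until the pilot shows which endpoint gives countable plaques.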